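Seeing an adult fly with its targeted neurons gone, you might assume that they were absent throughout development. But genetic killing and clearance take days. Much material can linger while neighbouring neurons grow, possibly still guiding them, so the removal seems to matter less. Completeness at the end says little about completeness earlier.

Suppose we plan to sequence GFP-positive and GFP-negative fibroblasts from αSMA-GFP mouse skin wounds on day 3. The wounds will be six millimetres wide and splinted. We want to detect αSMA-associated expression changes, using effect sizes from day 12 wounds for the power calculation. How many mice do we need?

This calculation also carries late performance back to an early stage, when cells not yet reached can dilute an effect. Like the lingering neurons, myofibroblasts that are still dark would remain in a group supposedly free of them. Halving the difference roughly quadruples the mice required, and the estimate stays biased.

In skin this is a suspicion. In infarcted heart, the reporter misses about 80% of αSMA-positive cells on day 4, probably through lag, but few on day 10. So before choosing numbers, co-stain day 3 wound fibroblasts for GFP and αSMA. Aim for over 90% agreement in both directions, and under 10% protein-positive cells among the dark ones. Failing that, sort fixed cells on the protein or validate a later day, then calculate power for that design.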